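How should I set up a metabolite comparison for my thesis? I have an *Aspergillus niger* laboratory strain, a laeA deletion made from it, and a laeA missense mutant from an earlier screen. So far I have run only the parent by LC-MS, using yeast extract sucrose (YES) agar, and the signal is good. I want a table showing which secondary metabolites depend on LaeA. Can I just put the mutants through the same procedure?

Change the medium to Czapek yeast autolysate (CYA) agar first. YES bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86, by an unknown mechanism, so your table could list them as independent even though they need LaeA on CYA. You give up very little coverage by switching.

1. For one liter, combine 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.
2. Grow replicate plates of every strain in the dark at 25 °C for seven days.
3. Take three plugs from each plate and extract them with ethyl acetate, dichloromethane and methanol. Dry the extract and redissolve it in methanol for LC-MS.
4. Compare peak areas with the parent, looking for gains as well as losses. Include new peaks, since aspernigrin A can appear when LaeA is gone.
5. With spare capacity, add liquid nitrate minimal medium, where BMS-192548 can rise sharply in the mutant. Keep CYA, because liquid culture may yield no atromentin or JBIR86. Add YES to check the bypass or to cover pyrophen.
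6. Confirm hits by complementation or with an independent deletion. Your missense strain is no substitute, as point mutants can retain compounds that a deletion loses, such as tensidol B.
7. Measure culture pH. Losing LaeA impairs acidification, so repeat at controlled pH to test for indirect effects.

Give each medium its own column. An unchanged peak means LaeA is dispensable there, and a compound missing from both parent and mutant is untested. If an expected loss fails to appear, try a leaner medium before calling it independent.

This advice rests on one lineage and one agar incubation time. Running YES alongside CYA, with a second harvest day, would check it for your strains.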